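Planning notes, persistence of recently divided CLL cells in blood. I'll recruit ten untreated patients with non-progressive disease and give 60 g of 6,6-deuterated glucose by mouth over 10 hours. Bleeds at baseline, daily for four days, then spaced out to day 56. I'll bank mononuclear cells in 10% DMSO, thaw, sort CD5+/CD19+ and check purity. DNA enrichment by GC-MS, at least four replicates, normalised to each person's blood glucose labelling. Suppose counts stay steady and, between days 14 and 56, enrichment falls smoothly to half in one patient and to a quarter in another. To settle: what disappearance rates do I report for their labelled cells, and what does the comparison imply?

GC-MS measures deuterium incorporated into DNA during the pulse. Later division shares that label between daughters without destroying it, so at steady counts, falling enrichment reflects labelled cells dying or leaving the blood and being replaced by unlabelled ones. Without such loss, the curve would plateau. Contaminating normal cells could contribute label, but sorting and purity checks limit this.

A single pulse might label unevenly between people or days. However, dose, absorption and glucose normalisation scale the whole curve and cancel from its fractional decline. Measurement error would have to distort one patient's late-to-early ratio twofold to erase the difference. Replicated measurements falling smoothly across several bleeds make that unlikely, provided enrichment remains well above baseline.

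Over 42 days, the rates to report are ln(2)/42, or 0.0165 per day (about 1.7%), and ln(4)/42, or 0.033 per day (3.3%), corresponding to half-lives of 42 and 21 days. Recently divided cells therefore disappear from blood about twice as fast in the second patient. These are net disappearance rates for the labelled cells, combining death and tissue exchange, and need not equal turnover of the whole clone.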